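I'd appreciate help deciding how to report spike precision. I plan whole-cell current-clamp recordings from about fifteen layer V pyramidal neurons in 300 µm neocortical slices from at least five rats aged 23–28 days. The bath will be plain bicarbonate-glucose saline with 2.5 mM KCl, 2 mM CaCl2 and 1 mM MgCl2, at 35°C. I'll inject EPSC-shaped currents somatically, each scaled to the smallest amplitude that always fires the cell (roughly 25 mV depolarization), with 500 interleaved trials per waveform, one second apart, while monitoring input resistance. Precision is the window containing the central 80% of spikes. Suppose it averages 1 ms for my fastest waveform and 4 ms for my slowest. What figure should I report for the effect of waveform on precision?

Report a fourfold difference: the window containing the central 80% of spikes widened from 1 ms with the fastest waveform to 4 ms with the slowest, an increase of 3 ms.

Since the bath contains no synaptic blockers, it is reasonable to ask whether spontaneous input distorts that comparison. It would have to be large or differ systematically between waveforms. Neocortical slices at this age in 2.5 mM potassium, 2 mM calcium and 1 mM magnesium are normally quiet, with background fluctuations of roughly a few tenths of a millivolt against your 25 mV depolarization. Interleaving also exposes every waveform to the same background and slow drift.

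Those small fluctuations, together with channel noise, are part of what you are measuring. Timing jitter is approximately the voltage noise divided by the rate of depolarization near threshold, so a slow waveform turns the same noise into a wider spread of spike times. That is the effect of waveform on precision, and it needs no correction.

With 500 trials per waveform, each cell's window should be well estimated. Calculate the paired difference and ratio for each neuron, and give confidence intervals based on the roughly fifteen cells, accounting for their grouping within rats. Your summary can read: “At the minimum amplitude for reliable firing, spike timing was four times more precise with the fastest waveform than with the slowest (mean 80% window, 1 ms versus 4 ms).”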